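A sleep researcher would naturally assume that two drugs with equal scores in a pressure-sensing cage give mice equal sleep. But I read that the cage scores stillness and regular breathing, and can flatter a sedative, probably by counting quiet wakefulness. Whatever else raises a score can pass for the thing being measured.

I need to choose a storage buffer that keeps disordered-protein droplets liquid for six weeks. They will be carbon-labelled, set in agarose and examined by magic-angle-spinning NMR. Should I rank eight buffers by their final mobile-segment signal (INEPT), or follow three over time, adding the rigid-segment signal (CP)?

The endpoint ranking treats intensity as amount, so it rewards anything that makes each molecule louder. As stillness earns sleep credit, fast motion earns INEPT credit, and I could pick a buffer whose droplets are substantially solid.

Over weeks, INEPT can grow and sharpen despite accumulated solid, probably because the remaining liquid protein tumbles faster. Labs differ on this, so I must check my own samples.

I'll follow three buffers. Since solid can appear within hours, I'll record both spectra at packing and repeatedly for two days. I'll continue after CP levels off, when INEPT may still climb, and give each its own curve. If lines narrow, I'll measure proton and carbon transverse relaxation and correct the areas before ranking.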